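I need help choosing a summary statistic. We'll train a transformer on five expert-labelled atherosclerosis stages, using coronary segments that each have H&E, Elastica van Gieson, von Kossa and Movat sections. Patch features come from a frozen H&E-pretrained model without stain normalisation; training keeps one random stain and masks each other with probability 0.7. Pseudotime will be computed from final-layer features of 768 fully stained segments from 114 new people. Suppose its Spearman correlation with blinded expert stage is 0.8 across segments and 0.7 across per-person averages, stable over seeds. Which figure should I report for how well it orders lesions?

Pseudotime gives each segment a position along a trajectory in the learned feature space, and Spearman correlation measures how well those positions rank against expert stage. The segment-level figure therefore describes the ordering of lesions. Averaging by person asks how well you rank people's overall disease, and it blends early and advanced lesions from the same individual. A somewhat lower correlation there is unsurprising.

Could the ordering reflect staining technique, given the H&E-pretrained features and lack of normalisation? Every test segment has the same four stains, so stain type cannot distinguish one from another, and masking during training discourages reliance on any single stain. Batch variation would have to track expert stage across 114 new people to produce this agreement, and nothing you describe suggests that. Unrelated staining variation would tend to lower the correlation.

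Report the segment-level Spearman correlation of 0.8 as your main result, stating that it comes from 768 segments in 114 held-out people with blinded staging. Because each person contributes about seven related segments, obtain the 95% confidence interval by resampling whole people, and use average ranks for the ties created by five stages. Stability over seeds is worth mentioning, but it does not replace that interval. Give 0.7 as a secondary result, labelled as agreement between per-person averages.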